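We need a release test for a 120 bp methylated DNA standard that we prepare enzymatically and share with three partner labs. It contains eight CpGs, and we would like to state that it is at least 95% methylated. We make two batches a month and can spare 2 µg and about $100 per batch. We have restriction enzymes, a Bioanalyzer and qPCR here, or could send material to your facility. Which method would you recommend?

I'd recommend sending it for bisulfite amplicon deep sequencing, which measures all eight CpGs individually. On a shared run it can usually fit within $100, though confirm the price and turnaround first.

- Convert 100 to 200 ng in duplicate, alongside the unmethylated precursor. Require at least 99% conversion, since unconverted cytosines read as methylated.
- Amplify each strand separately with primers that avoid the CpGs, because enzymatic methylation can leave hemimethylated sites. If you lack CpG-free ends, ligate methylated adapters before conversion.
- Collect at least 2,000 reads per strand, giving sampling uncertainty of about one percentage point at 95%.
- Validate once with 90% and 95% mixtures of your best batch and the precursor, to show that a marginal batch would be caught.

I'd release at a measured 96 to 97% or above, depending on that validation, and state "at least 95% methylation at each of eight CpGs." That differs from 95% of molecules being fully methylated, which is a much stricter claim.

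If the sequence has a HpaII or HhaI site, digestion followed by a Bioanalyzer run is a useful same-day check before sending. It only reports on those sites and largely misses hemimethylation, while qPCR cannot reliably separate 95% from 90% protection. A batch that falls short can usually be rescued by cleanup and remethylation with fresh SAM.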